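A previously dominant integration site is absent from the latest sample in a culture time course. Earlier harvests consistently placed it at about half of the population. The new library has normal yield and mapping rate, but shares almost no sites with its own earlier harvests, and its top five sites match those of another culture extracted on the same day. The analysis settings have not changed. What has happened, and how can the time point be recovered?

This is almost certainly a sample swap or contamination from the other culture. Real clone loss would leave other earlier sites behind, and independent transductions don't share their top five sites.

Compare all of that day's libraries first. If the other culture's sample carries your missing clone, it is a reciprocal swap of tubes or indexes. If both look like the other culture, its material was probably loaded twice or carried over into a reaction with little template. Check the sample sheet against the bench records, because an index assignment error only needs demultiplexing again.

The quickest bench test is junction PCR or ddPCR for each culture's dominant site on the stored DNA, with earlier harvests as controls. If the DNA is right, the error came during library preparation, so remake the library with fresh reagents, new indexes and a water control. If it is wrong, extract a backup pellet on its own. Should that also be wrong, the flasks were probably mislabelled or mixed, so test the live culture and return to the last verified frozen stock.

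With no material left, a vial frozen near that passage or the next harvest is the best substitute, labelled as such. Relabel data only when the swap is confirmed. Otherwise report the point as missing, since subtracting the foreign sites won't restore trustworthy percentages.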